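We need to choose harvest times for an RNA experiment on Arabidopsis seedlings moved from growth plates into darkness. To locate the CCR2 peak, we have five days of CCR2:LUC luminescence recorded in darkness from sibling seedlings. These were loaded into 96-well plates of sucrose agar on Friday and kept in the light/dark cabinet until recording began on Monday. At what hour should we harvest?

The recorded peak equals the undisturbed peak plus any delay acquired in the wells. Each of the first few light/dark cycles there can add about an hour, so these traces could put your harvest three hours late. Waiting also damps rhythms, leaving fewer seedlings fitted. That estimate comes from one laboratory, so measure again instead of subtracting it. Entrain on growth plates, transfer late in the day, record from that dusk, and score the second circadian peak. Check robustness by averaging relative amplitude error over all seedlings, counting each failed fit as 1.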